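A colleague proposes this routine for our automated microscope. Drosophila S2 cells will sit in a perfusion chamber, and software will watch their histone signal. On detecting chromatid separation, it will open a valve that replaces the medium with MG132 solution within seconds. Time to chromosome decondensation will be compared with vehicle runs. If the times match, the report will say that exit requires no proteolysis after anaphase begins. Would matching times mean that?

No, they would not. The valve controls when drug reaches the outside of the cell, which need not be when the proteasome stops. At 25°C, S2 cells exit mitosis despite 20 µM MG132 added at onset, probably because inhibition accumulates too slowly. Yet cells that start anaphase 30–60 minutes after dosing stay there for hours. Saving a few seconds on delivery gives no grounds for trusting a negative result.

I recommend reprogramming the run, starting with this complete procedure. Store many metaphase positions in drug-free medium at 25°C, acquire one round (5 minutes), then switch to 20 µM MG132. Let the software log each anaphase onset, and retain cells starting 30–60 minutes after the switch. Some positions will be lost to metaphase arrest.

Pilot this in the chamber with a vehicle run, plotting outcome against time from switch to onset. Count a cell as arrested if its chromatids stay separated and condensed long after controls exit, and use whole movies to catch later reversion to a metaphase-like state. Set the final selection window from that plot.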